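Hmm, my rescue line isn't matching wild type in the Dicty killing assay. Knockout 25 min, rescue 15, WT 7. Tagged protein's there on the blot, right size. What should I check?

My best bet is uneven expression. Dicty transformants often vary widely from cell to cell, so a good band can hide many cells that still behave like the knockout. I'd check in this order:

1. Look at the tag in single cells, by fluorescence or immunostaining, and replot your existing killing times per amoeba. A mix of fast and slow cells points to uneven expression, so sort or subclone, or score only expressing cells.

2. If all cells are intermediate, suspect the tag, since a full-length fusion can still work poorly. Check its localisation, then try an untagged version or move the tag to the other end, avoiding any targeting signal.

3. Consider the dose, because too little or too much can give partial rescue. Compare low and high expressers, and blot against wild type if you have an antibody to the native protein.

4. Rule out selection effects. Run empty-vector wild type and knockout alongside the rescue, at matched density and all off drug overnight.

If untagged protein at a sensible level still falls short, sequence the construct and test an independent knockout against its own parent, as yours may carry a second defect. A knock-in restoring the native locus is the cleanest fallback.

If 15 versus 25 minutes holds over three independent days, you already have a reportable partial rescue.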